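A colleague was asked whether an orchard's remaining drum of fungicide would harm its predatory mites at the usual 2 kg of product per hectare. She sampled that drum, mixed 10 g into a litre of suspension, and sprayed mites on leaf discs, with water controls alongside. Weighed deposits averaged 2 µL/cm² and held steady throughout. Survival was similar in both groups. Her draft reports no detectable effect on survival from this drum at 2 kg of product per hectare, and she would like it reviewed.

The calculation can stand as written. Weighing out a commercial pesticide causes trouble when the label percentage is used to convert product into active ingredient. If the pack is weaker or stronger than stated, all the reported rates are wrong by the same proportion, and neither the balance nor the sprayer calibration shows it.

Here, both the question and the conclusion concern kilograms of product from the very drum the orchard will use. The label percentage never enters the arithmetic. Whatever the drum contains, the mites received the same material that the trees will, so an assay of its strength would not change the answer.

The review therefore needs only the usual steps.

1. Confirm the mixture. Product needed (g) equals the target rate (g product/ha) times the batch volume (L), divided by the deposit (L/ha). That is 2,000 × 1 ÷ 200, or the 10 g she used.

2. Check in her notebook that the sample was representative of the drum and that the suspension was stirred as it was loaded, as for any spray test.

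3. Convert the deposit. Since 1 µL/cm² equals 100 L/ha, her weighings correspond to 200 L/ha. Steady readings before, during and after the series show that the sprayer did not drift.

4. Work out what was delivered. Multiplying 10 g/L by 200 L/ha gives 2,000 g of product per hectare, which reaches the orchard's rate.

5. Compare treated and control survival in the normal way, giving the number of replicates and a confidence interval so that readers can see how large an effect might have been missed.

She should record the product name and lot number, keep the units as product per hectare, and send the report to the orchard.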